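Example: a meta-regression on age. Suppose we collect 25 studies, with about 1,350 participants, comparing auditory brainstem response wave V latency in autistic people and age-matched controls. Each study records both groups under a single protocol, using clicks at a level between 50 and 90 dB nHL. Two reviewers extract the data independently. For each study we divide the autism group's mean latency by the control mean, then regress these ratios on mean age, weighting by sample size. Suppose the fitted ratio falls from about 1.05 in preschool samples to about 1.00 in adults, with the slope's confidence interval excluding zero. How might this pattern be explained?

A click reaches the cochlea, and roughly six milliseconds later the volley ascending the brainstem produces wave V. A louder click brings that volley forward, so if preschool studies used different levels from adult studies, intensity might imitate age. However, both groups within each study hear the same click, and the ratio cancels most of its effect. As a rough illustration, a fixed 0.3 ms delay gives a ratio of 1.055 on a loud-click baseline of 5.5 ms and 1.046 on a soft-click baseline of 6.5 ms. That difference is far short of the observed 0.05. Intensity could explain the trend only if the groups responded very differently to level and level also tracked age closely, and nothing given suggests either.

The participant's state during recording also deserves thought. A preschool child waits, has electrodes attached, and then sits through thousands of clicks, perhaps restless, asleep or sedated, whereas an adult usually lies quietly. Yet the brainstem keeps responding with nearly the same timing through sleep and ordinary sedation, and movement mainly adds noise. Cooling does slow conduction, by roughly 0.2 ms per degree, but the autistic children would need to be consistently more than a degree colder than their controls. That is unlikely under a shared protocol, so the pathway is measured in essentially its usual state.

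The likeliest explanation is therefore developmental. Auditory brainstem transmission is about 5% slower in young autistic children, roughly 0.3 ms, and the gap closes with age, consistent with delayed myelination or synaptic maturation followed by catch-up. Because the studies compare different people at different ages, longitudinal recordings would be needed to show that individuals catch up, and wave I to V intervals would confirm that the delay is central.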